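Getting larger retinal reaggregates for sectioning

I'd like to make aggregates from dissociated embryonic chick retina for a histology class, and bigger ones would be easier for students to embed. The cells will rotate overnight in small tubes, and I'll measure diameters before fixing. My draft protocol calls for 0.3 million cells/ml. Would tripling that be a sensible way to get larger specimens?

In a rotating suspension, extra cells can end up as extra aggregates without making any of them larger. Embryonic quail enteric neural cells give about the same diameter after 18 hours at 0.17–0.5 million cells/ml, and smaller, much more plentiful aggregates at 0.67–1.0 million. Retina may behave differently, so check before committing three times the tissue.

Divide one preparation into triplicate tubes at 0.3 and 0.9 million cells/ml, keeping medium, volume, speed and duration identical. When you would normally fix, apply a live/dead stain and image the whole of each sample. Record the number and diameter of compact aggregates, with separate tallies for loose clusters and free cells.

If size, survival and the share left unincorporated match, either density is usable, and the lower one saves tissue. If the dense tubes give smaller aggregates, or proportionally more dead or unincorporated cells, dilute. You won't learn the mechanism this way, only whether density matters for your cells.

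Make the class specimens at 0.3 million cells/ml unless the pilot shows a clear benefit from adding more.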